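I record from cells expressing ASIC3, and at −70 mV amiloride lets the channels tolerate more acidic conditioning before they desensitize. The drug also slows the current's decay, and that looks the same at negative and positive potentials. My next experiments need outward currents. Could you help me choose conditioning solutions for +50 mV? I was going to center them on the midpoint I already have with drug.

Amiloride's gating effects do not share one voltage dependence. The slower decay persists at positive voltage, but the steady-state desensitization shift nearly disappears as pore block weakens. Your solutions would probably be centered too far to the acidic side.

Plan for a shift of about 0.1 pH units. Space solutions 0.05–0.1 units apart around the drug-free midpoint, keeping a few acidic ones in case the shift survives.

At both voltages, start from pH 8, condition for 20 seconds with or without amiloride, and test at pH 6 without it. Try longer conditioning too, since the drug slows equilibration. Interleave controls, and keep calcium and pipette solution identical.

Fit normalized peaks to 1/[1 + 10^(n(pH50 − pH))] with n free, and compare the control-minus-drug midpoints. Measure fractional block and decay separately at each voltage.

If block and shift weaken together, a pore contribution is likely, though unproven. Should you follow up with extracellular mutants, examine them without drug first, because damaged gating can erase the shift while leaving binding intact.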